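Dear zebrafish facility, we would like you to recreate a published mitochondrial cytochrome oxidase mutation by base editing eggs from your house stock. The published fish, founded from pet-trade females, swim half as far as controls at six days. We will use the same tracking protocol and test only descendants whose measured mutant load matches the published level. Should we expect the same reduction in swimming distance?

Thank you for the request. Too low a mutant load is the first thing people ask about, and your selection of larvae takes care of it.

We are less sure about carrying an effect size across from one founding population to another. What gets credited to a single mutation is sometimes produced by that mutation together with a quiet variant nearby. Because the two are always inherited together in the original animals, nothing reveals that both are needed until someone makes one without the other.

Our eggs would provide all the unedited mitochondrial sequence, which may differ from that of the pet-trade females. If ours lacks a required variant, your larvae could swim normally despite a flawless edit, and you might wrongly dispute the paper.

We don't know that this applies to your allele. It does apply in Drosophila, where CoI T300I causes death at 29 °C if another subunit, CoIII, has leucine at residue 109, but is rescued by the more common proline. That justifies a check, though it doesn't identify a residue in fish.

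Please obtain a fin clip or complete mitochondrial sequence from the published line. We will compare its whole coding region with those of our candidate mothers and use the closest match, or import the original maternal lineage if ours differ appreciably. Males from that line won't help, since they don't transmit their mitochondria. With a match, the published reduction becomes a reasonable expectation, which we would test on a few clutches against unedited relatives before expanding.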